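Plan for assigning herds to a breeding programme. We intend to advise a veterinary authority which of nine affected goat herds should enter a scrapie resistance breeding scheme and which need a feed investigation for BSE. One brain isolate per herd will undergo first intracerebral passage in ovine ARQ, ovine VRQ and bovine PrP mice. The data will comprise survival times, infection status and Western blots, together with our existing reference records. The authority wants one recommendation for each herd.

Each recommendation depends on typing the isolate correctly, and sorting by band size would misdirect herds. Experimental goat BSE gives scrapie-like 21K in a minority of tgShpIX ARQ mice. Classical scrapie gives BSE-like 19K in bovine PrP mice for about three quarters of transmitting isolates, and in VRQ mice for nearly half. We will therefore compare transmission across hosts.

1. Calculate efficiency in each line as the fraction of animals positive multiplied by a survival score. Mean survival scores 1.00 below 200 days, 0.83 at 200–299, 0.67 at 300–399, 0.50 at 400–499, 0.33 at 500–599 and 0.17 beyond that.

2. Before using more animals, score the existing BSE and scrapie references, then repeat with each mean shifted up and down by its standard error. Continue only if BSE retains a wide VRQ deficit that no scrapie approaches. The size of that deficit is only a guide for herd cases, since its reliability is not established for natural goat BSE, low-titre tissue or mixed infections.

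3. Use the same homogenate in all three lines. Subtract VRQ efficiency from the lower of the other two efficiencies. A result of about 0.5 or more points to BSE. Scrapie can sit one score step below both hosts, or far below ARQ alone, so neither pattern counts.

4. Blot every positive brain separately. In bovine PrP mice, BSE is mostly diglycosylated, whereas scrapie-derived 19K is much less glycosylated.

5. Record the isolate as inconclusive if profile and blots conflict, or if it transmits poorly in every line.

Herds with a wide VRQ deficit and confirming blots will go to feed investigation, even if some ARQ brains show 21K. Inconclusive herds will stay under restriction for further testing. We will recommend the breeding scheme only where both transmission and blots support scrapie.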